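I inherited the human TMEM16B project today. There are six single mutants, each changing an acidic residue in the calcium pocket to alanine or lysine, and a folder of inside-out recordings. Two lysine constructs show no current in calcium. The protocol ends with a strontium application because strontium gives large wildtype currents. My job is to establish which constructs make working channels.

What catches my eye is that strontium prefers the same oxygen ligands as calcium, and those are exactly what we mutated. Both ions could fail together in a channel that can still open. Good performance on wildtype is no guide here. I need the activator that loses least to these mutations.

Mouse TMEM16A suggests a candidate. Its wildtype needs around a thousand times more cadmium than calcium, yet millimolar cadmium opens mutants that stay shut in 10 mM calcium or strontium. That doesn't depend on adding a cysteine, so I can try our existing constructs.

I can't assume TMEM16B behaves likewise, and cadmium might block it. I'll compare all three ions on wildtype and both silent mutants, taking cadmium from 10 µM to 10 mM with no EGTA. If it holds up, I'll apply it after every calcium series, checking washout and untransfected patches. A cadmium-only current would mean that the protein reaches the membrane and opens but responds poorly to calcium. If nothing works, I'll write "undetermined."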